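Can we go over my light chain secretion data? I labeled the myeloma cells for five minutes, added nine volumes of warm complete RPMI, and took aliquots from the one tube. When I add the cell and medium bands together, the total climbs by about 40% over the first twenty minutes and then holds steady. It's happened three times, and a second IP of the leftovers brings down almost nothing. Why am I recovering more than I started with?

Most likely the cells are still incorporating label during the chase. Dilution leaves all the 35S in the tube, and RPMI contains only about 0.1 mM methionine, so it's a weak chase, and label already inside the cells can keep feeding translation. Finishing nascent light chains accounts for only a minute or so, and your second IP argues against incomplete capture.

Next time, add 5 mM cold methionine to the warm chase medium, plus 2 mM fresh cysteine if you use mixed label. Ideally, spin the cells briefly and resuspend them in it. Stop each aliquot on ice and separate cells from medium promptly.

To confirm, split one pulse between your old chase, the new chase, and the new chase with 100 µg/mL cycloheximide already in the medium. Measure TCA-precipitable counts in cells plus medium alongside the bands. If both totals level off, it was continued labeling. If that takes cycloheximide, keep it in every chase at the lowest dose that works. Blocking translation could itself alter secretion, so compare the later rates with and without it.

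If TCA counts stay flat but light chain still climbs, you're under-recovering it early. The antibody may recognize newly made, unfolded chains poorly, which a second IP with the same antibody would also miss. Try a polyclonal that binds denatured light chain, heating both fractions in 1% SDS and diluting tenfold into Triton buffer first. Lysing the cells directly in SDS also covers incomplete extraction.

For your existing runs, express secretion as medium over total, and treat the first twenty minutes cautiously, since continued labeling makes secretion look slower than it is.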